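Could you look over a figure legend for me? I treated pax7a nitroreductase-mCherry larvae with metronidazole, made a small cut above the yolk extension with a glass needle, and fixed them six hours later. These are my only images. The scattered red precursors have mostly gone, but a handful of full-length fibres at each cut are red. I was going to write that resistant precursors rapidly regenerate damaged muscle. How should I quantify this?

That legend would claim survival and regeneration from images that demonstrate neither. Your fibres may never have fused with a labelled precursor at all. Ablated cells release mCherry, which appears to enter existing injured fibres and colour them briefly.

For now, write: "Red fibres confined to the wound are probably injured fibres that took up mCherry from ablated cells, although earlier labelling cannot be excluded." Keep "probably", because uptake has not been shown directly.

To measure repair, follow living treated and vehicle larvae, including cut and uncut myotomes. Take stacks at constant settings just before cutting, a few hours afterwards, and daily for three days. Exclude fibres that were already red and those that redden early at ablated wounds and then fade. Count only lasting label arising from about one to two days, using vehicle larvae to set the window. Check doubtful fusions with frames every ten minutes.

To test resistance, count intact mononucleate precursors against vehicle and an independent reporter, omitting fast-moving, debris-laden phagocytes. Report the fibres and phagocytes you excluded.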